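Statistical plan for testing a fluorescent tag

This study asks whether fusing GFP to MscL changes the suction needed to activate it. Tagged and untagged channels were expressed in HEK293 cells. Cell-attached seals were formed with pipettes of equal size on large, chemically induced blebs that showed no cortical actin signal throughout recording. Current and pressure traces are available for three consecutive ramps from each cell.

The endpoint is the suction at current onset during ramp one, provided the baseline recovers afterward. Groups will be compared by their mean difference and its confidence interval, counting each cell once. Subsequent ramps will monitor drift.

Where a patch overlies an intact cortex, early partial activity can conceal differences between constructs, and one should keep cycling and compare only full responses. That masking is attributed to cytoskeletal support. Although these seals were cell-attached, they sat on blebs lacking an actin cortex, so the standard endpoint is appropriate.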